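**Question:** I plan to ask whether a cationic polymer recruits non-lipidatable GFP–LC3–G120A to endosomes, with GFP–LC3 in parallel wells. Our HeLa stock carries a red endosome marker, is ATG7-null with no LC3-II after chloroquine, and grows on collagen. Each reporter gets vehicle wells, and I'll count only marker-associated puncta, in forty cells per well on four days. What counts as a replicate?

**Best answer:** Many would worry about aggregates, but your vehicle wells and endosome marker address that.

Before counting replicates, I'd ask whether the probe faces a native rival for its destination, since repetition can't reveal binding that a stronger occupant prevents. G120A can look diffuse in wild-type cells although the same stimulus recruits it in ATG5 knockouts, possibly for that reason. That is why both reporters need testing in cells unable to lipidate LC3.

Yours already are such cells. ATG7 is essential for lipidation, and there is no lipidated LC3-II to displace anything. Go ahead as planned, with each independently prepared day as one replicate. Average the cells in each well, subtract the matching vehicle mean, and report four induction values per reporter.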